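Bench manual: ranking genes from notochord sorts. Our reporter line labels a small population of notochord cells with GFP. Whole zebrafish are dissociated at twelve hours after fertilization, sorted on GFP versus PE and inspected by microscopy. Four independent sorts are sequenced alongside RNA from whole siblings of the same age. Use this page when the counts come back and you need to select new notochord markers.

The standard approach is to rank by enrichment and test the leaders, and its weakness is that abundant transcripts from a co-sorted organ can take the top places. That happens in larvae with differentiated digestive organs, whose enzyme-rich cells can slip through a fluorescence gate. At twelve hours there is no exocrine pancreas to supply such cells, so use the ranking in the ordinary way.

1. **Normalize the counts and compare sorted with whole-embryo samples.** Require consistent enrichment across the four sorts, because low counts give unstable ratios.
2. **Flag dissociation stress genes.** Only the sorted cells were dissociated, so handling can raise these transcripts. Check a gene before rejecting it merely for resembling one.
3. **Confirm that known notochord genes, such as shha and tbxta, are enriched.** This shows that the intended cells were collected.
4. **Choose candidates from the top of the remaining list.** These are the likeliest to be concentrated in notochord.
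5. **Perform in situ hybridization on embryos of the same stage.** Enrichment alone does not show whether neighbouring tissues also express a gene.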